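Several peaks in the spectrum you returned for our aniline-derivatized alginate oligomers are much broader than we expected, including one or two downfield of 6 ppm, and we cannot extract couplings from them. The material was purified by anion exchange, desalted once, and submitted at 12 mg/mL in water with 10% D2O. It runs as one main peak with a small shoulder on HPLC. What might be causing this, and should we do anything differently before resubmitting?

My best bet is residual metal ions, which alginate binds strongly enough to survive one desalting. In order of likelihood, I would consider these causes:

1. Calcium can associate the chains, while traces of iron, copper or manganese broaden nearby signals. Add 1 to 2 mM EDTA, preferably deuterated, to an aliquot at constant, near-neutral pH. If it sharpens, treat the batch with sodium-form Chelex.
2. Exchange can broaden the amine NH, and also the aromatic and linker signals near the amine's pKa. A downfield peak that vanishes in D2O is exchangeable and needs no cleanup. Working near pH 7 keeps the tag unprotonated.
3. Aggregation is possible, especially with longer, guluronate-rich chains. If fourfold dilution sharpens the lines, submit a weaker sample.
4. The HPLC shoulder may be a related oligomer or unreduced conjugate giving overlapping signals. Check by LC-MS, then repurify or repeat the reduction as appropriate.

Before resubmitting, I would treat with Chelex, adjust to pH 7, freeze-dry and dissolve at about 5 mg/mL in D2O, unless you need the NH. Request spectra at 25 and 50 °C, since warming often sharpens these lines. If couplings remain obscured, ask for selective 1D TOCSY or a J-resolved spectrum.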